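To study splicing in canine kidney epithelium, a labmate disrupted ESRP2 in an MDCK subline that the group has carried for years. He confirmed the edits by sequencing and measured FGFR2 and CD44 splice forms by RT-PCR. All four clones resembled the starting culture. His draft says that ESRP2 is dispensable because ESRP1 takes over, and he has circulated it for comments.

Four unchanged clones are also what he would get if this subline never expressed ESRP2. Cultured lines can lack a family member, as some HAP1 stocks lack FASTKD2. Not every laboratory sees that, so only testing his own culture will settle his case. He should measure both ESRP transcripts and proteins in the parent, next to canine cells that express them. If either is missing, he should repeat the knockout in cells making both. He should then check whether ESRP1 rose or fell in the clones, and test takeover with a double knockout.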